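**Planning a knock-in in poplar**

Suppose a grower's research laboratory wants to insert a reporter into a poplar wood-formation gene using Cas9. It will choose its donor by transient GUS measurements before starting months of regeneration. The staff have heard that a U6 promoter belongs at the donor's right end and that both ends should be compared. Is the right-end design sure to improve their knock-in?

It is not sure to, but it is the leading candidate. In infiltrated Nicotiana benthamiana leaves, right-end U6 raises knock-in reporter signal about fourfold and left-end U6 gives no detectable gain. Right-end donors also produce stable knock-ins in that species and in rice. The left-versus-right difference itself is established only in transient assays at NbPGK, and its cause is unsettled. If the added sequence works by protecting a homology arm, the better end could differ in poplar.

Testing one end risks discarding a useful promoter, and covering both costs one extra construct. Build a promoterless donor, one with U6 facing forward at the left end, and one with U6 reversed at the right end. Keep the arms, reporter and Cas9 and guide vector identical. Assay each with and without nuclease in three independent experiments, subtract the nuclease-free signal, and compare with the promoterless donor.

Should neither placement help, try the Cas9 variant vCas9 or donor tethering. The laboratory should order all three donors, expect the right end to lead, and regenerate poplar with the placement that most raises nuclease-dependent signal.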